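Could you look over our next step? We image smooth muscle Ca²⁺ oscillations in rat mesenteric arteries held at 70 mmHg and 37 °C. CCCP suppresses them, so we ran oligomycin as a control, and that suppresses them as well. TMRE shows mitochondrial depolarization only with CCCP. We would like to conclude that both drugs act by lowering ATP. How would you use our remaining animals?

Your mitochondria stay polarized under oligomycin, and with the synthase blocked, that favours a reduced respiratory chain and production of reactive oxygen species (ROS). These can inhibit oscillations, so your two drugs may reach one result by different routes.

Spend most of your animals on antioxidant rescue. Give vehicle, 1 µM CCCP or 20 minutes of 1 µM oligomycin, in the presence and absence of 10 µM MitoTEMPO. Score the loss of spike amplitude and frequency as 1 − after/before. Compare those scores directly between antioxidant conditions, with the rat as your replicate. Use spare segments to measure both superoxide and total ROS, as the first alone can overlook an increase.

If only oligomycin's effect shrinks, it is at least partly oxidative, and CCCP probably acts through depolarization. If both shrink, ROS may underlie both. Wherever inhibition survives, establish that MitoTEMPO really stopped the ROS increase, and then measure ATP.

Support for this mechanism comes from unpressurized vessels at room temperature, and other groups' results vary. ATP could be limiting in your warm, pressurized arteries, so find out how much rescue you get.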